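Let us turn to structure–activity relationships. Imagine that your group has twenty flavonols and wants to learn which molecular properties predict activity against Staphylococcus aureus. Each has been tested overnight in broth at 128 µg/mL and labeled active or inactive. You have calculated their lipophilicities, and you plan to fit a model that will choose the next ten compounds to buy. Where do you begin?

Begin with those labels, because your model will learn their errors. A flavonol can prevent growth at its minimum inhibitory concentration yet fail at double or quadruple that dose. Your "inactives" could include your most potent compounds, so you cannot even code them as "MIC > 128." Others need more compound, or kill without regrowth. Before fitting, test all twenty in twofold dilutions from 512 down to 8 µg/mL, and relabel using every well. Laboratories get conflicting answers for the same molecule, so verify these patterns in your own strain.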